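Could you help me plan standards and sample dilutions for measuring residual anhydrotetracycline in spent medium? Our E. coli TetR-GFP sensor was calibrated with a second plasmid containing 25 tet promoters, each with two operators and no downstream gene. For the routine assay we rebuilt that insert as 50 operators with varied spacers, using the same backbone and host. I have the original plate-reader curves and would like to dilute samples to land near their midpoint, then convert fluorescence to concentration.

Recalibrate before choosing dilutions. Although both inserts contain 50 operators, bare, spaced operators sequester TetR better than those in promoters, even without downstream genes. Expect a brighter blank, less fold induction and a lower midpoint. The old curve would probably overestimate low concentrations and could report inducer in blanks.

1. Prepare standards in inducer-free spent medium, including zero and extending well below your former range. No established factor converts one array into the other, so the shift needs measuring.
2. Run the rebuilt sensor alongside the original and an empty-backbone control.
3. Fit y = b + kIⁿ/(Kⁿ + Iⁿ), where I is concentration, b is leak, k is amplitude, K is the midpoint and n is steepness.
4. Dilute samples toward the new K in that same medium. Calculate I = K[(y − b)/(b + k − y)]^(1/n) using the new parameters, then multiply by the dilution factor. Reject readings near either plateau.
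5. Recalculate your detection limit from replicate blanks of the rebuilt strain.

If its response is too flat for quantification, use fewer bare operators and calibrate again.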